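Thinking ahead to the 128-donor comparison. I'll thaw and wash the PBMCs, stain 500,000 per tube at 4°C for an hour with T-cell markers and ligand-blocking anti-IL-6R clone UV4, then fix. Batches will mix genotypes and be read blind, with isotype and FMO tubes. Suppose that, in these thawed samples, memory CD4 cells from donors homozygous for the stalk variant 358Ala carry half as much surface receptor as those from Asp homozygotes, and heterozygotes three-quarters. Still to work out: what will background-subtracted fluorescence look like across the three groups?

With a directly comparable stain in every tube, specific fluorescence should be proportional to the number of antibody molecules bound per cell. That tracks receptor number as long as UV4 binds both variants equally well.

Could the Asp-to-Ala change itself weaken binding and exaggerate the difference? It would have to lie in the epitope or alter the fold there. UV4 blocks ligand binding, which points to an epitope on the cytokine-binding domains, D2 and D3. Residue 358 lies outside those domains, in the flexible stalk close to the membrane, beside the site where ADAM proteases cleave. A single substitution there can readily change shedding, but it is very unlikely to reshape a separately folded domain. I therefore expect equal binding per receptor for the two alleles.

The handling should preserve the ratios. Washing removes soluble receptor and IL-6 that might compete with the stain, an hour at 4°C allows little shedding or internalisation, and fixation comes after the antibody has bound. Any effect of thawing is already included in the receptor levels I have assumed. Mixing genotypes within batches spreads day-to-day variation across all three groups.

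Background matters to the arithmetic because autofluorescence and nonspecific binding add a roughly constant amount, making the raw ratios look closer to one. Subtracting it on a linear scale within the memory CD4 gate restores proportionality. Individual donors will still scatter, and neighbouring groups may overlap.

Background-subtracted fluorescence should fall in even steps with each Ala allele. Taking Asp/Asp as 100%, I expect about 75% in Asp/Ala and about 50% in Ala/Ala. For example, a net signal of 1,000 units in Asp homozygotes would correspond to roughly 750 in heterozygotes and 500 in Ala homozygotes.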